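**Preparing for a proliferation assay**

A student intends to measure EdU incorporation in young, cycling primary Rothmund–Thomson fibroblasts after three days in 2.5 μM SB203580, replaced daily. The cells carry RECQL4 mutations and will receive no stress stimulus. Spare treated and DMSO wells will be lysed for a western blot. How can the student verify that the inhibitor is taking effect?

Probe for total MK2, and look for the activated upper band to be present in DMSO but missing after treatment, with the lower band intact. Establish its identity by showing that it intensifies with anisomycin and is sensitive to phosphatase. The usual marker, phospho-HSP27, does not decline in these cells at this dose and can make an active inhibitor appear useless. Loss of the MK2 band verifies an effect, though not total inhibition. When it is lost, run the assay at 2.5 μM, avoiding higher and less selective doses.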